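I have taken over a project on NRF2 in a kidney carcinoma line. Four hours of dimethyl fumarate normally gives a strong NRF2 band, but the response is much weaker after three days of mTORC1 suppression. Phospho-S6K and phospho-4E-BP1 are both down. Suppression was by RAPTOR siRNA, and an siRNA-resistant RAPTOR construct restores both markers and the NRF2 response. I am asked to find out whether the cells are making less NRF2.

Is the target secure enough for me to start on mechanism? I would doubt it if the claim rested on PP242. That compound can stop NRF2 induction in HEK293T cells when Torin1, rapamycin and starvation do not, probably through another target. The evidence is thin and labs disagree, so anyone relying on PP242 should check it against Torin1 in their own cells. NRF2's short half-life would be no substitute for that check.

Here, though, the perturbation is RAPTOR depletion, and putting RAPTOR back restores the response. There is no kinase inhibitor whose other targets need excluding, and the rescue covers stray siRNA effects. I can accept mTORC1 involvement under these conditions and do the usual degradation-block experiment.

1. I will prepare control, depleted and rescued cells on the existing three-day schedule, at similar density and the same oxygen level.

2. Each group will receive vehicle or 10 μM MG-132 for four hours. I could use 2 μM MLN4924 instead. Parallel dimethyl fumarate wells will provide the reference response.

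3. I will blot NRF2, RAPTOR, both phosphorylation markers and a loading control, keeping signals in the linear range.

4. For each group, I will calculate accumulation as normalized NRF2 with the degradation blocker minus that without. Across independent repeats, I will test directly whether accumulation in depleted cells differs from that in control and rescued cells.

5. Normal accumulation would argue against reduced synthesis and send me toward how dimethyl fumarate stabilizes NRF2. Lower accumulation that recovers with rescue would suggest a supply problem. I would then measure NRF2 mRNA and newly labeled NRF2 protein to separate transcript abundance from translation.

My conclusion will apply to sustained mTORC1 suppression in this line, since three days allows time for indirect effects. I can seed the cells today.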